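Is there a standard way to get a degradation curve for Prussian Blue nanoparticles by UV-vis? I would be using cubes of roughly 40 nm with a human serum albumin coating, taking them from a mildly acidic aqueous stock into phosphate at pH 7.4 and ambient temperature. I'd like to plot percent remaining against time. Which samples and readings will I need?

The absorbance of these particles depends on pH as well as on how much pigment is left. Your data will thus contain two changes. In the first few seconds, the band slips from approximately 710 to 685 nm and shrinks by around a fifth. Over the following hours, it fades as the particles decompose.

The quick change comes from a reversible acid-base equilibrium centered near pH 6.7. Sodium hydroxide alone also produces it, and acid sends the band back. If you scale your curve to stock diluted in water, you will label that entire change as degradation.

**The essential reading is the phosphate sample itself, taken the moment it is mixed.** To build the curve:

1. Zero on plain buffer at 690 nm.
2. Mix in the particles and measure without delay. Call this A0.
3. Measure the same sample at intervals through the day, keeping it capped and at constant pH. A wandering pH moves the signal even when nothing decomposes.
4. Plot 100 × At / A0, where At is each later reading.
5. Obtain a new A0 for every buffer you use. Don't estimate it by knocking 20% off a water value.

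It is also worth characterizing the initial drop for your batch, because it remains an open question whether all of it can be recovered after phosphate. Prepare water and buffer samples at identical dilution and collect spectra from mixing until five minutes. Next, take another just-mixed buffer sample down to the water sample's pH and scale its reading up for the acid added. Any remaining gap may be early loss and should be reported on its own. Don't let the adjustment finish around pH 5, as the particles aggregate there and scatter at every wavelength.

Start your curve at A0 and label the axis "percent of absorbance immediately after mixing."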